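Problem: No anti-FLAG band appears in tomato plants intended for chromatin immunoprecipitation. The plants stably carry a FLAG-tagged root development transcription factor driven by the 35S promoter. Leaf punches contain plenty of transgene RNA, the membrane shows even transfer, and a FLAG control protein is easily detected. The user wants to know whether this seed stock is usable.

Repeat the blot on the tissue where the native gene peaks, such as young root tips if expression data agree. Even under 35S, a factor may be degraded in leaves yet persist elsewhere. This is not established for every protein, so run leaves and untransformed roots alongside.

To investigate the empty lanes, give living leaf protoplasts 50 µM MG132, with a DMSO control, and harvest after zero, two and four hours. Signal confined to inhibitor-treated cells implicates the proteasome. Harsher lysis cannot restore protein lost before harvest. Keep the stock meanwhile.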